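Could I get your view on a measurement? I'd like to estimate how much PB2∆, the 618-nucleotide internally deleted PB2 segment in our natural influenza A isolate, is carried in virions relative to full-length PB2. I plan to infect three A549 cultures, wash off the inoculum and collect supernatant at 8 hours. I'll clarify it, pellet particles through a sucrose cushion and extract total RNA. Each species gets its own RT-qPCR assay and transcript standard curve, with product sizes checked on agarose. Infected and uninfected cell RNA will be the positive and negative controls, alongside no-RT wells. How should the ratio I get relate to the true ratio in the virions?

A sucrose cushion lets virions pellet while most free RNA and soluble material stay above it, and clarifying first removes cells and large debris. Some vesicles and ribonucleoprotein can still come through, so I wonder whether unpackaged PB2∆ from the cells could inflate your ratio. For that to matter, it would have to make up a sizeable share of the PB2∆ in the pellet. At 8 hours, though, A549 cells should be largely intact and budding virus, with extensive lysis still to come. What little leaks out faces RNases in the medium and then the cushion, and it would include both species. I'd expect packaged RNA to dominate comfortably.

As for the measurement itself, separate transcript curves account for differences in assay efficiency, and both RNAs come from the same extract, so recovery losses largely cancel.

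Your ratio should therefore be a good estimate of the true ratio in the released virion population, within ordinary RT-qPCR error. Divide PB2∆ copies by full-length copies for each culture, and report the geometric mean and spread.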